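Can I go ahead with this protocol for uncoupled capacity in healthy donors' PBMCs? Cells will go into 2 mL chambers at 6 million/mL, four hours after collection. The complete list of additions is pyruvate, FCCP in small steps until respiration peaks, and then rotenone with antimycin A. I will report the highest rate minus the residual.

**Best answer:** Most people would ask whether such small cells give enough signal, but you are above the recommended 5 million/mL.

What caught my eye was titrating to a maximum, since a dose that maximises one rate can compromise a different rate measured later. PBMCs have just that problem with digitonin. Its titration with succinate and ADP is biphasic, and the peak dose drives uncoupled capacity below ADP-stimulated capacity, so the dose must come from full runs where the two agree and stay high.

That problem requires detergent in the chamber, and your list contains none. FCCP enters intact cells unaided, and the rate you maximise is the very one you report. Run it as written, taking the FCCP peak minus the residual.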